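When does an experiment on living cells really begin?

Rat visceral fat collected six hours after lights-on responds in culture to the hormone angiotensin II by lowering the mRNA for a fat-processing enzyme. Fat from a fasted rat, cultured identically, appears unresponsive, probably because a protein that relays the signal is scarce.

A Bordetella mutant with just one respiratory oxidase will not grow in a defined broth when taken straight from blood agar. Given an intervening passage on a solid version of that broth, it grows almost normally. The reason is unknown.

No common mechanism is implied, but in both cases the outcome is partly settled before the test starts.

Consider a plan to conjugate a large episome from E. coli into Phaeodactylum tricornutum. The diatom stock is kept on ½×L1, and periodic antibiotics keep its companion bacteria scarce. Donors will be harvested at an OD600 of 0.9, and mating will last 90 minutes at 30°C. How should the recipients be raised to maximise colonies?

The test is closely specified, while the days before it are left open. Yet a state built up over days may easily survive 90 minutes. The growth plate is the counterpart of the rat's meals and the bacterium's first agar, and a poor choice would depress colony numbers, inviting the conclusion that the episome is too large. Although the Bordetella case suggests a brief bridging passage, a simple remedy for this diatom is to supplement the growth plates themselves.

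Diatoms grown on ½×L1 with 5% LB are about twice as numerous as those on plain plates, and give about twice the exconjugants at equal density. Use of organic nutrients may explain this. The evidence is narrow, but applies to a culture with few bacteria, so their presence alone does not justify omitting LB. Grow the recipients on this medium, set with 1% agar, for four days at 18°C under lights. Exclude bacterial overgrowth by microscopy, adjust to 5 × 10⁸ cells/mL, and mate 200 µL with an equal volume of concentrated donor on the same medium.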